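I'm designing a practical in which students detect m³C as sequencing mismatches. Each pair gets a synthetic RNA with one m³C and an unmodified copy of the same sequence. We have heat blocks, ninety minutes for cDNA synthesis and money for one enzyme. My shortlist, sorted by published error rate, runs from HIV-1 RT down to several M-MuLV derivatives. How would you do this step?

Beginners' background errors would worry most instructors, but the unmodified copy will show what those amount to.

Your sorting rule matters more, because it orders candidates by a test that they won't be sitting. Mistakes on ordinary templates needn't track what a polymerase does on meeting a modified base, where it may simply give up. Buying from the top of your list could thus leave the class with more truncated cDNA and fewer of the mismatches they came to see.

Buy ProtoScript II. It belongs at the M-MuLV end, yet it gets past m³C more often than HIV-1 RT and miscopies it slightly more than either HIV-1 RT or its m¹A-adapted variant, RT-1306. That is an unexplained observation from one sequence context and limited buffer conditions, so rehearse with your oligo. Have students use the supplied buffer with 1 mM dNTPs and 10 mM DTT, incubate for an hour at 42 °C, and look for C-to-T changes.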